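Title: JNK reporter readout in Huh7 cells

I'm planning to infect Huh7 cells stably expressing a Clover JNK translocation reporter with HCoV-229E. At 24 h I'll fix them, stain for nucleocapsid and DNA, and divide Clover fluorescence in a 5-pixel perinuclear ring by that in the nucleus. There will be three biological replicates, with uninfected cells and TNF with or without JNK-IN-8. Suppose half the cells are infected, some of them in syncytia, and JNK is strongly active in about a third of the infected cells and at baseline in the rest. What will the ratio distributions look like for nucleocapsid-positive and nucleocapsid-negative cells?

Phosphorylation by JNK weakens the reporter's nuclear import signal and strengthens its export signal, so the ring-to-nucleus ratio rises with kinase activity. Dividing the two intensities largely cancels differences in expression.

Could fusion raise the ratio on its own? Nuclei in a syncytium share cytoplasm, but each retains its envelope and sets its own gradient through import and export, so pooling the reporter should not mimic strong activation. Rounding or crowding can contaminate some rings, which mainly adds scatter and is unlikely to create a large, strongly shifted population.

Nucleocapsid-negative cells should therefore give a single low peak, overlapping uninfected cells and close to TNF plus JNK-IN-8. Nucleocapsid-positive cells should have about two thirds of their values in that same peak, with the other third forming a second peak or broad shoulder around the TNF range. That is about a sixth of all cells. The infected median will move only slightly, so plot the full distributions and report the fraction above an uninfected-cell threshold for each replicate, counting each syncytium once.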